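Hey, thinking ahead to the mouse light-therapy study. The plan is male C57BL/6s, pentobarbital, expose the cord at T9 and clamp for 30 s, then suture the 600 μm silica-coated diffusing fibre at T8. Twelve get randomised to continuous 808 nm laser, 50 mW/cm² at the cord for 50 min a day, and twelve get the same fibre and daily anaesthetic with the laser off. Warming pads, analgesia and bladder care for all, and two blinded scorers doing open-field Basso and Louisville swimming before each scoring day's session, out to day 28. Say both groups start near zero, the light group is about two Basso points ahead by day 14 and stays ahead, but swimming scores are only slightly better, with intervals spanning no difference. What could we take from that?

Let's check whether the scales suit these animals. Assuming we mean the Basso Mouse Scale, it was built for mouse thoracic injury, and two of its nine points is substantial. The Louisville scale was developed in rats and relies on steady, hindlimb-driven swimming. Mice swim that way too, but can float and use their tails, which may blunt it. Water also removes weight bearing and sole feedback, so walking and swimming need not improve equally.

Could the laser injure the cord? Tissue absorbs 808 nm weakly, and 50 mW/cm² should cause only modest warming, roughly a degree or so. More decisively, injury would lower the light group's scores, so it cannot readily explain their lead. Fibre and anaesthetic are matched, and scoring before each session avoids acute treatment effects.

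We could conclude that this light regimen improves open-field locomotor recovery in these male mice, by about two points from day 14 through day 28, provided that difference's interval excludes zero. Swimming points the same way but is inconclusive: it neither establishes a second benefit nor undermines the first. We should report both, without claiming regeneration or any particular mechanism.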